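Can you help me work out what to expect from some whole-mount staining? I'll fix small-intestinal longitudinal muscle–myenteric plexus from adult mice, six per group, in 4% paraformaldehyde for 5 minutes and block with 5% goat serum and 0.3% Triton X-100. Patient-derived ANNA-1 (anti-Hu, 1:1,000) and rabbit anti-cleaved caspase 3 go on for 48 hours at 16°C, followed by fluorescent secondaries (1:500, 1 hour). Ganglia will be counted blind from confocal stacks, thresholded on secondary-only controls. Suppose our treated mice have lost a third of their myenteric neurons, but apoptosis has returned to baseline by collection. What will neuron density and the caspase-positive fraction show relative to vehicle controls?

Let's draw two clocks. Hu staining tells us how many neurons remain, so it records accumulated loss. Cleaved caspase 3 marks a passing state, and dying cells are cleared over roughly hours to days. Neurons that died earlier therefore leave both the numerator and denominator of our caspase fraction.

Could patient serum count different cells from a commercial anti-Hu antibody? It may contain other antibodies, but ANNA-1 recognises the same neuronal Hu family and is an established pan-neuronal label in gut. To hide our loss, it would have to label extra cells, amounting to a third of the normal population, selectively in treated ganglia. With the same serum at 1:1,000 in both groups, that is implausible. A little shared background would only soften the difference.

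We should also consider stretch, since density depends on area. Erasing the deficit would require treated sheets to end up a third smaller in area than controls. Consistent handling should keep us well short of that, though we should count per tissue area, because ganglia can shrink as they lose neurons.

So we expect treated neuron density to be about two-thirds of vehicle, with a similar caspase-positive fraction in both groups. Caspase-positive neurons per unit area will be about a third fewer, simply because fewer neurons remain. The unchanged fraction is fully compatible with earlier apoptotic loss, although we would need an earlier collection to show that this was how the neurons died.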